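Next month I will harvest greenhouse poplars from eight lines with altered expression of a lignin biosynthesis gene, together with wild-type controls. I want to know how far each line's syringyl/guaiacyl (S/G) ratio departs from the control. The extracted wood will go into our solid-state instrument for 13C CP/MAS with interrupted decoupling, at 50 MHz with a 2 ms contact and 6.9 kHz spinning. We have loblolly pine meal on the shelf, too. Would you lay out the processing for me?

Build one peak model and apply it to every plant, changing nothing but the amplitudes. If you subtracted your pine as a guaiacyl template, the ratios would average about half of what HSQC gives, and their compressed range would understate the departures you want to measure.

1. Place a syringyl peak at 153 ppm and guaiacyl peaks at 148.5 and 146.5 ppm. Add any adjacent signals that reach into the fitting window, and start with shapes that are 90% Gaussian and 10% Lorentzian.

2. Draw initial positions and widths from two-dimensional spectra of 13C-enriched wood. If you have none, try widths from your pine and your most syringyl-rich line. That substitute is unproven, so compare its results with HSQC.

3. Refine the model against one representative plant, holding each position within 0.1 ppm of where it began.

4. Lock all positions, widths and shapes before fitting the other plants. Take the most care here, since this ensures that every line's overlapping signals are divided by the same rule.

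5. From the fitted areas, compute S/G = A(153) / [A(148.5) + A(146.5)]. This usually falls within about 0.3 of HSQC, although a line with very little syringyl will read high.

6. Carry out the procedure seven times in all, stepping the initial Gaussian share from 90% down to 10%. Give the mean and standard deviation, describing the latter as sensitivity to the fit rather than accuracy.

Not every lab sees the same results, so before processing the whole harvest, take a few low, intermediate and high plants through both this fit and pine subtraction. If the two coincide, you can use either. If they diverge, measure those plants by HSQC and compare your lines using whichever method lies closer. If neither lies close, report only the trends relative to wild type, naming the method that produced them.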